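Uptake curves are fitted to learn how quickly plastic equilibrates with a dissolved pollutant. Using one exponential from zero leaves no room for the early surge, so the rate constant swells to cover it, and materials can swap places.

Wastewater sequencing is meant to apportion viral lineages. Allowing only one reference per lineage leaves no room for additional mutations, so abundance drifts onto relatives that share them. Both models are too rigid, and distort their outputs to compensate.

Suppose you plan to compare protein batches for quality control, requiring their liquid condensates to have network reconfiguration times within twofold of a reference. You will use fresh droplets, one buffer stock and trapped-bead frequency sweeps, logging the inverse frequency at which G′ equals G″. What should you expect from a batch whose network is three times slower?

That logged value leaves no room for a second relaxation. Fast conformational motion, like the surge or the extra mutations, would be folded into the answer, and the sluggish batch could pass. When the fast-to-slow viscosity ratio exceeds roughly 0.25, even a lone crossing sits nearer the fast time, and can understate the network time more than tenfold. Assess batches as follows.

1. Fit both moduli together to two Maxwell modes, with frequency in rad/s.
2. Use residuals and an information criterion to see whether one mode suffices.
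3. Confirm that the slowest time's inverse lies within your sweep.
4. Apply the twofold limit to that time, allowing for replicate uncertainty.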